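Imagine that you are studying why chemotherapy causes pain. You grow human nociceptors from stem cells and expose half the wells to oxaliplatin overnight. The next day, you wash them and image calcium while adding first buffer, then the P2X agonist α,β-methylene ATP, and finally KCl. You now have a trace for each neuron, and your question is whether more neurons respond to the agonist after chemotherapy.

Rush this, and you may report a decrease where there was an increase. Adding buffer is a mechanical stimulus, and treated neurons can respond to it. Those responses swell the standard deviation of your negative control, until the familiar mean plus three SDs excludes real agonist signals.

The remedy is to put a lid on that threshold. Express every response as its smoothed peak minus the baseline just before it. Gather the untreated wells' buffer responses across experiments, and pick a value above their noise but below clear KCl responses. Fix that lid before comparing treatments. Now calculate each well's own buffer mean plus three SDs, and use the smaller of the two numbers to count agonist responders. Then make a second count, of cells whose buffer response clears the lid. That tells you about mechanical sensitivity.

Remember that the lid cannot tell you why a cell fired, so you still need a receptor antagonist. It also fails when noise and signal overlap heavily. Experience with it is narrow, so move it up and down and see whether your conclusion holds.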